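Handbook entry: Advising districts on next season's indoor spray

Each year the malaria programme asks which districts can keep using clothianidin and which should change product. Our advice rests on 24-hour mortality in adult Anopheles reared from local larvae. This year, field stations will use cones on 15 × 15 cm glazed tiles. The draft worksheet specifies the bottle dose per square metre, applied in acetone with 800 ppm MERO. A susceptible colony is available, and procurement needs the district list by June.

The detail that matters is MERO in a recipe borrowed from bottles. Insecticides needing this adjuvant can be about 10–200 times less potent on tiles, although those in plain acetone transfer reasonably well. The draft could therefore make every district abandon a working product. Complete these steps before advising anyone.

1. Fix the adjuvant level, starting at 2000 ppm, and check tolerance on MERO-only tiles. Clothianidin depends much more on MERO on tiles than in bottles, so a later change would invalidate the calibration. Extra MERO alone will not rescue the bottle dose.

2. Express doses in mg/m² by multiplying mg/ml by millilitres applied and dividing by square metres. With 1.125 ml on our tiles, the dose is 50 times the concentration.

3. Expose the susceptible colony to fivefold dilutions from 500 to about 0.006 mg/m², because a narrow series may miss the response entirely. Dry for one hour, expose for 30 minutes and score at 24 hours. Expect half to die somewhere near 1 mg/m², but treat that thinly supported figure only as a guide.

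4. Add doses where mortality rises, and confirm a plateau near 100% on separately coated batches, since these deposits behave inconsistently.

5. Fit the curve and double the LC99.9, the dose killing 99.9%, to obtain a provisional discriminating dose. Divide by 50 for mg/ml. Give all stations identical MERO levels, volumes and timings so that districts are comparable.

6. Test field samples alongside standard bottles, with susceptible controls in both formats, because bottles can also underperform. If reference mosquitoes survive, investigate the assay. Topical application bypasses the surface and helps separate poor delivery from resistance.

7. Base formal reports and purchasing advice on the standard assays, because tiles have no validated discriminating dose.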